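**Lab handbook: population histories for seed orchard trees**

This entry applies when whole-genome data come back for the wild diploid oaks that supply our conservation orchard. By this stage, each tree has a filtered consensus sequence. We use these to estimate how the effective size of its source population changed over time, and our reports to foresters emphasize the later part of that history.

1. Run PSMC on each tree with `-p "4+25*2+4+6"`. This unsplit baseline exposes peaks that splitting itself produces.
2. Repeat with `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, because splitting the first interval can also eliminate false peaks.
3. Divide each isolated recent peak's height by its taller neighbor's. This distinguishes spikes from sustained growth.
4. Adopt and record each tree's least spiky pattern, because what repairs one tree's curve may spoil another's.
5. Check younger trends against SMC++, since support for this rule comes from a single mammal species.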